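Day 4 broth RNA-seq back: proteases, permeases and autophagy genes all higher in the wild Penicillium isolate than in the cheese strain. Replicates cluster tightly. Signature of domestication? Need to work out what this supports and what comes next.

Not yet. This supports a difference between two strains on day 4, and my best bet is that the wild isolate ran out of nutrients first. Proteases, permeases and autophagy rising together is a classic carbon or nitrogen starvation response. Tight replicates only show that it's reproducible.

Quickest check is in the data I have. Lower ribosomal protein transcripts in the wild isolate would fit starvation, with ammonium transporters pointing to nitrogen, and isocitrate lyase and PEP carboxykinase to carbon. I should also compare mapping rates for reference bias, and test any saved broth for free amino acids, glucose, ammonium and pH. Amino acids can run out while glucose remains and dry mass is still rising.

Next I'll inoculate both at a million spores per mL and harvest three flasks each daily on days 1 to 6, measuring dry mass and residual nutrients against uninoculated broth and freezing mycelium. Then qPCR on a few of these genes in cultures matched by whichever nutrient runs out first, starting with about half or more left, plus an earlier sample in case the response has already begun. If the gap closes while both are still fed, it was timing, though slower nutrient use could itself be a domestication trait. If it persists, I'll shift young, washed mycelium into nitrogen-free or carbon-free medium for four hours to test regulation directly.

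Claiming domestication needs several strains per group, ideally from independent cheese lineages with their closest wild relatives, plus a matching phenotype. Casein clearing and growth on cheese agar are cheap places to start.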